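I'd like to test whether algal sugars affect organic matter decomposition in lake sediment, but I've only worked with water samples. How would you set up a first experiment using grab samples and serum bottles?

I'd add ¹³C-labelled glucose to anoxic sediment slurries and compare their unlabelled carbon release with that of unamended bottles. The label is essential, because otherwise respiration of the sugar hides any change in sediment decomposition.

- Collect the top 2 to 5 cm from several grabs, plus bottom water. Fill containers completely and keep them cold and dark.
- Remove animals and debris, homogenise under N₂ and mix 1:1 with deoxygenated lake water. Measure dry mass and organic carbon.
- Put 40 mL into 120 mL bottles, crimp with thick butyl stoppers and flush with N₂. A cut-off syringe, filled while stirring, dispenses mud evenly.
- Preincubate in the dark at lake temperature for one to two weeks, so the disturbance flush passes, then flush again.
- Inject glucose at about 5 atom% ¹³C, trying 0.1 and 0.5 mg C per g dry sediment, with equal water for controls. Use five bottles per treatment, plus sets to sacrifice at the start and midway.
- Measure headspace CO₂, CH₄ and their ¹³C on days 1, 3, 7, 14, 21 and 28, shaking first and recording pressure. Confirm beforehand that your isotope lab accepts enriched samples.

Much of the CO₂ stays dissolved, so acidify sacrificed bottles, including the final ones, to below pH 2 to recover it. In carbonate-rich sediment, measure dissolved inorganic carbon in filtered water instead, and bear in mind that carbonate dissolution can mimic extra decomposition.

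For each gas, the sugar-derived fraction is the sample's atom% minus the control's, divided by the glucose's atom% minus the control's. Sum the remaining carbon across CO₂ and CH₄ and subtract the control total to get the priming effect. Check acetate too, since fermentation products can accumulate.

If your interest is the oxygenated sediment surface, use thin, shaken slurries under air and monitor oxygen. Once the method works, labelled algal material is more realistic than glucose, and intact cores give better field rates.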